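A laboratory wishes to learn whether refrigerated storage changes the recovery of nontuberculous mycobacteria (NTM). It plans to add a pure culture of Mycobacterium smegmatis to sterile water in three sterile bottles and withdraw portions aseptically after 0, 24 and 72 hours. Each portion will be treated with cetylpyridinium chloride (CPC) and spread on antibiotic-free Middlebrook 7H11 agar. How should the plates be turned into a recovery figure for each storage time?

Ordinary plate counting is correct for this experiment. Colony identity becomes an issue when a sample brings its own unknown community. In one chloraminated city system, for example, CPC treatment and antibiotic-free 7H11 yield mostly NTM from low-count buildings, but MALDI-TOF mass spectrometry confirms fewer than a tenth of isolates from unflushed water at the highest-count taps. Uncharacterized environmental plates therefore call for acid-fast staining and identification. Where many colonies remain unconfirmed, the count is also reported after multiplication by that sample's NTM fraction.

These bottles contain one known mycobacterium in sterile water. There are no other organisms to survive CPC and no unfamiliar mycobacteria to identify, so the colonies can be counted directly.

1. At each time, mix the bottle thoroughly, because mycobacteria tend to clump, and withdraw the same volume.
2. Treat the portion with 0.04% CPC for 30 minutes. Keep the timing and subsequent handling identical throughout, including at time zero.
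3. Prepare tenfold dilutions in sterile diluent, and spread 0.1 mL of each on duplicate plates.
4. Incubate at 35°C until colonies are readily countable, allowing the same period for every set.
5. Choose a dilution with well-separated colonies, conventionally about 30 to 300 per plate. Count them all and average the duplicates.
6. Calculate colony-forming units per milliliter as mean count × dilution factor ÷ milliliters plated. The dilution factor is 100 for a hundredfold dilution, and it should include any volume change during treatment.
7. For each bottle, divide the concentration after storage by its concentration at time zero, and multiply by 100.

Treat the three bottles as the replicates, since duplicate plates only repeat a measurement on the same portion. Report the mean percentage recovery and its spread at 24 and 72 hours, using the counts as they stand.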